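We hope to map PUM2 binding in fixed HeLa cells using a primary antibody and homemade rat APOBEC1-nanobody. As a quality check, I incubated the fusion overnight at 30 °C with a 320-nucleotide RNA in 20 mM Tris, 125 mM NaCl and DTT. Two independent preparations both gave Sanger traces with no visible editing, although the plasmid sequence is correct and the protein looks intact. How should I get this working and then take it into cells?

The usual first move is to purify again or add more enzyme, but neither is likely to help in that buffer. This fusion can show no detectable editing at just 75 mM NaCl, and cooling to 25 °C can have the same effect. Fix the salt first, and raise the temperature too.

1. Prepare 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, aiming for about 20 mM NaCl in the finished reaction.
2. Add up the salt from every component as stock concentration × added volume / reaction volume. Just 2 µL of a 300 mM stock in 30 µL supplies the whole allowance, so use concentrated protein.
3. Incubate 1.2 µM fusion with 0.1 µM RNA for 16 hours at 37 °C, alongside a no-enzyme control.
4. Include reactions at 50, 75 and 150 mM NaCl. The limits come from a single construct and other groups report mixed results, so you need your own threshold.
5. Reverse transcribe, amplify and sequence. Calculate T/(C+T) from sense-strand peak heights, particularly at unpaired cytosines after A or U. Around 25% is success, while anything below 5–10% disappears into noise.

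Once the enzyme passes, use its sensitivity as a reversible switch in your cells.

6. After the primary antibody, bind the fusion and wash away the excess in PBS on ice, which suppresses editing while it finds its target. Titrate around 1 µg/mL, since specificity falls on either side of the best dose.
7. Rinse twice with cold low-salt buffer, then incubate in it overnight at 37 °C to start editing.
8. Extract and sequence the RNA. Background will be substantial, so retain clusters shared by three replicates and remove those present in buffer-only controls.
9. Confirm that the known PUM2 motif is enriched relative to a sample without primary antibody.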